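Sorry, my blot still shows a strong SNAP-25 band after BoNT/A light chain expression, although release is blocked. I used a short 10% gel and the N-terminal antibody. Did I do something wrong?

No, that is the expected result, and the block of release suggests your light chain is working. BoNT/A removes only nine amino acids from the C terminus of SNAP-25, about 1 kDa. The remaining fragment is fairly stable, stays on the membrane and still binds your N-terminal antibody. On a short 10% gel, the cleaved and intact forms run together as one strong band.

You can show the cleavage with the lysates you already have:

1. Rerun them on a 15% gel, the longest available, or a 12% Bis-Tris gel in MOPS buffer. Keep going until the 25 kDa marker is in the bottom third, with the 15 or 20 kDa marker still on the gel.
2. Load lightly, around 2 to 5 µg of neuronal lysate, and keep exposures short, because heavy bands merge.
3. Put control and toxin samples side by side, and add a lane containing an equal mixture of the two. A doublet in that lane reveals the shift even if cleavage is complete.
4. Probe with the same antibody. It sees both forms, so the lower band divided by the sum of the two gives you the fraction cleaved.

If the bands still won't separate, use an antibody specific for BoNT/A-cleaved SNAP-25 (residues 1 to 197), which should give a signal only in the toxin sample. It is also the best option for staining individual cells. An antibody against the extreme C terminus can show loss of the intact form, provided its epitope includes the residues removed.

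Don't worry if a good deal of intact SNAP-25 remains. Neurons that missed the construct contribute to the lysate, and the cleaved form interferes with fusion, so partial cleavage can block release strongly. If you transfected only a few percent of the cells, the lower band may be too faint to see, and staining or lentiviral delivery will serve you better than another gel.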